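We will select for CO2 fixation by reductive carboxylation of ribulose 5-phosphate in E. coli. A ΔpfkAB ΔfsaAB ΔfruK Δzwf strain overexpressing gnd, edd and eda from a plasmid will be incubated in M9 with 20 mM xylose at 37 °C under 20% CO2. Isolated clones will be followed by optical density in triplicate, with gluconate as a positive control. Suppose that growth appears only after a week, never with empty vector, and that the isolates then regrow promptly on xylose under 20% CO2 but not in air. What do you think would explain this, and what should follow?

A week's delay followed by prompt regrowth of isolates suggests that mutants were selected. The deletions prevent normal growth on xylose by leaving fructose 6-phosphate without a catabolic outlet, while Gnd, Edd and Eda offer a bypass from ribulose 5-phosphate and CO2 to pyruvate and glyceraldehyde 3-phosphate.

Cells might conceivably escape by converting the accumulated hexose phosphate to glucose and secreting it. However, that would need neither the plasmid nor high CO2, so such mutants should also arise with empty vector and grow in air. Neither happens. Both dependencies instead fit reverse Gnd flux, which needs elevated CO2, so secretion is not a credible explanation.

The likely explanation is growth through the intended carboxylation, enabled by a mutation that perhaps improves NADPH supply or enzyme expression. The next steps are to sequence the genomes and plasmids of independent isolates, rebuild candidate mutations in the parent, and quantify the flux with 13CO2, which should label the carboxyl carbon of alanine while leaving serine largely unlabelled.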